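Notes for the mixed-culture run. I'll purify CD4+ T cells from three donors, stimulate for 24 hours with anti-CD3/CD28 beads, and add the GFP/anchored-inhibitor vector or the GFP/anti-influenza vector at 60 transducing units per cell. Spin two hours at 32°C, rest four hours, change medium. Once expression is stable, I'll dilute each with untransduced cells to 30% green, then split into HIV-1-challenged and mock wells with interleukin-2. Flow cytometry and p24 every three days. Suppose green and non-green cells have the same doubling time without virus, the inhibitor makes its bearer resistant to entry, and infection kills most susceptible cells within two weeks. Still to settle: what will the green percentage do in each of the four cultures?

Your green cell has a demanding start: bead activation, a heavy vector dose and two hours spinning at 32°C. That could leave it unwell and a poor host for HIV-1, imitating protection. But it recovers while expression stabilises, and by your assumption it then divides as fast as its neighbours. The anti-influenza cell has had the same treatment, so any lingering resistance from transduction would show up there. Poor health is an unlikely explanation for enrichment.

After challenge, a cell bearing the inhibitor meets virus, blocks entry and keeps dividing in interleukin-2. Its non-green neighbour has no such cover, because the inhibitor is anchored, and becomes infected and dies. The protected cell may suffer some bystander damage, but it would have to die nearly as fast as susceptible cells to erase its advantage. A green anti-influenza cell simply shares its neighbours' fate.

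You should see both mock cultures stay near 30% green. The challenged anti-influenza culture should also stay near 30%, while its viable count collapses and p24 climbs, so its late percentages will be noisy. Only the challenged inhibitor culture should become greener, after a lag of several days as infection spreads. Roughly, losing 80% of the non-green cells relative to the green gives 68% green, losing 90% gives 81%, and losing 95% gives 90%. Expect about 70 to 90% green among live cells by two weeks, probably with lower p24 than in the challenged control.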